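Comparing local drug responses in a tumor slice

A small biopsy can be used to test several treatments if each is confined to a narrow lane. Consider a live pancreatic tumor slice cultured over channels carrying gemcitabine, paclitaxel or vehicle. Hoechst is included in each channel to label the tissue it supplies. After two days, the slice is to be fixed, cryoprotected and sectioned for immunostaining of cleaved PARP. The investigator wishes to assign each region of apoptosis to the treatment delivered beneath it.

A delivery map read from the finished, mounted slide may show lanes that are too broad, or no lanes at all. Hoechst can stay localized during fixation and cutting, yet spread to every nucleus when the section is hydrated. This can happen without DAPI and during preliminary imaging in buffer. The map must therefore be recorded from dry sections.

1. Photograph the intact slice if possible, then cut serial cryosections at right angles to the lanes.
2. Warm the slides in a closed vessel with desiccant to limit condensation, and air-dry them in the dark.
3. Before applying any buffer, mountant or coverslip, image the dye and outline of each entire section. Proceed only when the lanes and labeled delivery surface are visible. The bands should match the channel spacing and the earlier photograph.
4. Immunostain the same section, or its neighbor if necessary. Nuclei may now be counterstained.
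5. Register the stained image to the dry one using structural landmarks such as edges and holes. Never use the apoptotic signal.
6. Transfer lane centers from the dry image and place strips of identical width and depth on them. Registration error must be far smaller than strip width. Calculate stained area divided by tissue area, and compare each drug with vehicle.

For a slide that has already been wetted, an adjacent dry section provides the map.

Tissue between lanes may also be exposed. After two days, dye signal half a millimeter away can be roughly a tenth of that at the source, depending on the tissue. Set the spacing by running the highest dose in an isolated lane and measuring the extent of the response. If dye penetration itself is the question, freeze promptly without fixation.

Spreading on hydration is a qualitative finding. Its rate is unknown, and its likely cause, residual dye entering permeable cells, is unconfirmed. Check new material by imaging a spare section before and after wetting. Covalently fixed labels should not require dry imaging.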